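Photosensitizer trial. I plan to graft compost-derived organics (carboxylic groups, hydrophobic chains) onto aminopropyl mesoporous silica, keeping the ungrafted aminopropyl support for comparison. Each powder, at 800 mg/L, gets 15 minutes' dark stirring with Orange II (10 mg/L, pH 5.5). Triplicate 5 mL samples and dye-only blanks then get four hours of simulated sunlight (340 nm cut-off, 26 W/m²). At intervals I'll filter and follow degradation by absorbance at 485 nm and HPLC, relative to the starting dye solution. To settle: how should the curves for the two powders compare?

I first ask what the measurements see. Absorbance at 485 nm and the HPLC parent peak both report Orange II that passes through the filter. Dye destroyed by light and intact dye retained on the powder therefore look the same, and dye-only blanks cannot separate them.

How much could stick? Orange II is a sulfonate anion, and at pH 5.5 aminopropyl silica is positively charged. I have 10 mg of dye per 800 mg of powder, or about 0.036 mmol/g, against a rough typical amine loading of 1 mmol/g. That is nearly thirty sites per dye molecule, so the support could remove most of the dye without any photochemistry. Fifteen minutes in the dark does not correct for this when the reference is the starting solution, and continued diffusion into the pores could mimic a light-driven decay.

Grafting should consume or mask amines and add negative carboxylates, probably weakening uptake, although the hydrophobic chains and remaining amines will still bind some dye. The support is therefore not a matched adsorption blank that I can subtract. The grafted organics may well sensitize degradation, but even if they did nothing, I would see both curves fall. New HPLC product peaks would support real reaction, though products could also stay bound.

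I expect the ungrafted support to show a large, early drop, probably matching or exceeding the grafted powder's apparent removal, and to leave an orange filter cake. The grafted powder should show a smaller initial drop, followed by a gradual decline if it is photoactive, while dye alone changes little. These curves will not rank photosensitizing activity. I'd run each powder in the dark for the full four hours, sample at lamp-on, and extract the solids with alkaline or salt-containing aqueous methanol, checking recovery on the dark samples. Only a light-dependent loss of total Orange II, dissolved plus bound, should count as photodegradation.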